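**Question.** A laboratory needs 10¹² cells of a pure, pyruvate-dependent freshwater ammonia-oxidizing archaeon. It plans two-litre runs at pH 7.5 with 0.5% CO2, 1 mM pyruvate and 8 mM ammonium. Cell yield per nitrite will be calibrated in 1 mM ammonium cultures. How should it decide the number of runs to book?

**Model answer.** The forecast extends a yield to heavier demand without extending all the supplies. Performance measured with enough of everything may vanish when one ingredient is lacking. Thus retinal cells show a nitric oxide response to red light in fuelled buffer but none without fuel, possibly because respiration is limited.

Here pyruvate may become limiting, so extrapolation would book too few runs.

*Nitrososphaera viennensis* expends pyruvate on peroxide removal, and its density can stop rising while nitrite accumulates, probably from depletion. Its recipe of at least 1 mol per 2 mol ammonium suggests 4 mM here. Since this species may differ, pilot 4 mM against 1 mM with late cell counts. Divide 10¹² by the counted cells per run in the better medium, allowing for recovery losses.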